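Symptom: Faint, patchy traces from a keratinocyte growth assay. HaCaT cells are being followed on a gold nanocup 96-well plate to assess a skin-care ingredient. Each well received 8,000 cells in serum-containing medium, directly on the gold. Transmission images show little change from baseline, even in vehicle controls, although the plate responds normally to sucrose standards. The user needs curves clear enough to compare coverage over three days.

Most people first increase the exposure, but that cannot bring cells into the thin sensing zone. Serum may not secure enough adhesion, and light seeding leaves little to detect. Instead, treat wells with 50 µL of 100 µg/mL polyethyleneimine (PEI) for two hours at 37°C to promote spreading. Remove toxic residual PEI with two sterile water washes, take a fresh baseline in medium, and plate 20,000 cells. This remedy comes from Caco-2 work and has not succeeded everywhere, so titrate PEI and cell number for keratinocytes, keeping bare wells for comparison.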